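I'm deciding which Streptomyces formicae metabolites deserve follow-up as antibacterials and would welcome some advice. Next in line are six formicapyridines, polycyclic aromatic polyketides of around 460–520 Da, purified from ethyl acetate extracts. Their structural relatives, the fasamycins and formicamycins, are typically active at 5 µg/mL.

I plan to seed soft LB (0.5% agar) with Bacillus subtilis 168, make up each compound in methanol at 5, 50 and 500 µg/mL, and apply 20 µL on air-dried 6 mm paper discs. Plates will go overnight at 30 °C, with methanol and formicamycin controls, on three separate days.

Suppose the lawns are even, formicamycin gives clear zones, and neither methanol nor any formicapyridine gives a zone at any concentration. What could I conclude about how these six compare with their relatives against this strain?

A disc zone reflects both potency and delivery, so the comparison assumes that formicapyridines leave paper and move through agar about as well as formicamycin does. The methanol control cannot test this. If the six stayed on the disc or precipitated beside it, active compounds could look inert.

Molecular size should contribute little to any difference, because both families have similar masses and diffusion depends only weakly on mass. Solubility and adsorption need not cancel so exactly, since the more extensively aromatic pyridine scaffold could pack or bind to paper more strongly. However, formicamycins are themselves lipophilic, polycyclic phenols, so the control faces much the same obstacles and still produces zones. It is a far better comparator than a freely soluble antibiotic would be.

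The dose range provides some margin as well. The discs carry 0.1, 1 and 10 µg. Spread through roughly 0.3 mL of nearby agar, the highest load would give about 30 µg/mL, several times the concentration at which the relatives act, with more at the disc edge initially. If formicamycin gives a zone at 1 µg, equally potent formicapyridines would need roughly tenfold worse delivery or more to give none at 10 µg. If it works only at 10 µg, the margin is narrower. Such a penalty is possible for an individual compound, but there is no strong reason to expect it across all six relatives.

The reasonable conclusion is that the six formicapyridines show no detectable activity against B. subtilis 168 at up to 10 µg per disc and are very likely less active than formicamycin, which justifies giving them lower priority. The lowest active formicamycin load should be reported alongside. The result does not supply an MIC above 500 µg/mL or exclude weak activity or activity against other organisms. Broth dilution would be needed only to put a number on the potency difference.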